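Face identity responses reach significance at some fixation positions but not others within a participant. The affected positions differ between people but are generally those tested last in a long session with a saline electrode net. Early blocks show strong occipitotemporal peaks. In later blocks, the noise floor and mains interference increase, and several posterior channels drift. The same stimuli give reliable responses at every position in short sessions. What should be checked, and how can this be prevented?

The net is most likely drying out, raising impedances and burying the later responses in noise.

1. Plot noise and baseline-subtracted amplitude against block order to confirm that the failures follow time.
2. Measure impedances late in a session, including reference and ground. Rewet, reseat and repeat a failed position. Recovery points to contact, while a weak response despite clean signals suggests fatigue.
3. To prevent it, soak the net as directed and check and rewet every 15 to 20 minutes, keeping below about 50 kΩ on high-impedance systems. Pipette sparingly to avoid bridging.
4. Interleave positions and counterbalance their order. If quality still falls, split the session or use gel.

For existing data, interpolate isolated bad channels, exclude blocks by uniform noise criteria, and treat late nonsignificant responses as inconclusive.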